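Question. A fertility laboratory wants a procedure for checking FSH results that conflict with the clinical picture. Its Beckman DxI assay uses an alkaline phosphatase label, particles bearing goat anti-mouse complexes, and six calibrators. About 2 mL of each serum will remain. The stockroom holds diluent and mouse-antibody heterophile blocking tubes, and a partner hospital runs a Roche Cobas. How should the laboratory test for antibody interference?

Model answer. One available test would add antibodies to an assay built to bind antibodies of that species. When a corrective additive can react with the measuring system, a change after treatment may come from the additive itself.

Here the particles could bind the blocker's mouse antibodies. A resulting shift would be mistaken for interference removed, and a sound FSH result discarded.

For FSH this is a suspicion, but on the Beckman LH assay the tubes do create false rises, probably through that interaction. Most sera barely move, while a substantial minority jump 2- to 40-fold and stay steady on Roche.

The laboratory should therefore send untreated serum to the Cobas first. Before adopting the tubes, it should measure treated and untreated aliquots on both platforms, including several interference-free sera, since one could miss a sporadic effect. Changes beyond about 2.8 times the replicate coefficient of variation should be flagged. A rise confined to Beckman would suggest a tube artifact, and must not be reported as corrected FSH.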